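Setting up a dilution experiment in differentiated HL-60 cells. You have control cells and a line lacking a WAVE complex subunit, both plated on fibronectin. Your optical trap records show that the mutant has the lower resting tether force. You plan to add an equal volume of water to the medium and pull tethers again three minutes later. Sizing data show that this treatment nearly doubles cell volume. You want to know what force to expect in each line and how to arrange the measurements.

Expect each line to stay near its own starting force. Swelling seems bound to tighten the membrane, but these cells have surface folds that apparently open at almost constant tension. A low resting force is no reason to predict a larger response in the mutant.

1. Compare the area needed with the area stored. For roughly spherical cells, A/A₀ = (V/V₀)^(2/3), so twice the volume needs about 60% more apparent area. Neutrophils have roughly 100% to spare. With demand this far inside the reserve, predict an after-to-before force ratio near 1.0.

2. Pull tethers from the same cells before and after dilution, and give other cells an isotonic sham exchange. Measure volume separately at matching times, preferably on fibronectin too.

3. Choose the smallest force change that would matter, and plan enough pairs for the confidence interval to exclude it if nothing changes. Confirm that the trap detects the drop caused by Arp2/3 inhibition in control cells.

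4. Convert force F to apparent tension with T = F²/(8π²κ), where κ is bending rigidity. At constant κ, the tension ratio is the force ratio squared. This quantity includes membrane–cortex adhesion as well as bilayer tension.

5. If you need a rise, try progressively stronger dilutions until force leaves its plateau, checking that the cells remain intact.

6. Credit tension with a biological effect only if you measured a tension change. Swelling may improve the mutant's signaling through curvature, shape or osmotic side effects, so a rescue does not show that tension rose. Test an independent deformation, such as confinement.

The evidence is limited to mild shocks in neutrophil-like cells, the role of folds is inferred, and results differ between labs. Small or brief rises can also escape detection. Check the prediction with your own paired measurements in both lines.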